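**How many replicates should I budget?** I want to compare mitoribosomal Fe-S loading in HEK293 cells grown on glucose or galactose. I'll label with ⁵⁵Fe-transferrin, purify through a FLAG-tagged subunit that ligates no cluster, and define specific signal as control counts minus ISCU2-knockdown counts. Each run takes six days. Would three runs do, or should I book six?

**Best answer.** Your subtraction assumes that a drastic treatment removes one component of the signal and leaves the rest alone. If it also changes how signal is supplied, replication only measures the bias more precisely. Proteasome inhibitors illustrate this: long exposure can reduce a protein that was expected to accumulate, because its transcript falls, for unknown reasons.

ISCU2 depletion changes your label supply. Cells take up additional iron, which probably aggregates in mitochondria and sticks to resin. Your "specific signal" could be zero or negative in all six runs.

Core-factor knockdown can raise counts even with real clusters. The evidence across labs is mixed, so spend one pilot checking lysate iron and control-resin counts under knockdown. Replace that arm with depletion of the ligating subunits, covering each cluster, in both media. Confirm similar lysate ⁵⁵Fe per milligram throughout, blot for bait and partners, and look for counts near background. Then run three independent repeats of that design, and use their scatter to size the full comparison.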